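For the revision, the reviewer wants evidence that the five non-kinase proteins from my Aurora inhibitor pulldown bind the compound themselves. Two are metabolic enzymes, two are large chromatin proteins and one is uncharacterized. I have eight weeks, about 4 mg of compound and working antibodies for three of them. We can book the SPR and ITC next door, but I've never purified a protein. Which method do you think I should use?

I'd use SPR with purchased protein, starting with the two metabolic enzymes. It tests direct binding and needs only tens of micrograms of protein, whereas ITC can take milligrams. Don't spend your eight weeks learning purification. Your 4 mg is plenty, giving about 800 µL of 10 mM stock at a molecular weight of 500.

Order the enzymes now, plus active Aurora as a positive control, and ask the facility about tags and buffers first. Biotinylated protein is convenient, and Tris or carrier BSA interferes with amine coupling. Run eight threefold dilutions from about 30 µM, solubility permitting, in 1 to 2% DMSO with solvent correction. Look for saturable binding, and include a known ligand or cofactor so that a negative result means something. If immobilization kills an enzyme, use an activity assay or a dye-based thermal shift.

The chromatin proteins may be passengers on Aurora, and are the hardest to buy intact. If they are BRD2, BRD3 or BRD4, though, suspect direct binding, since kinase inhibitors can occupy their acetyl-lysine pockets. In that case, buy both bromodomains of each for SPR and compete the pulldown with the BET inhibitor JQ1. While you wait for deliveries, repeat the pulldown with benzonase, with 0.5 to 1 M salt washes, and with a structurally unrelated Aurora inhibitor as competitor. A protein displaced by both Aurora inhibitors probably comes down with Aurora, while one displaced only by yours deserves SPR on a plausible binding domain. Use blots where you have antibodies and MS for the rest.

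For the uncharacterized protein, order a tagged construct, make it in an E. coli cell-free kit, and test whether your beads capture it and free compound competes. This gives good evidence without purification, since no human partners are present.

Lysate CETSA is a reasonable fallback for the three with antibodies, but partners can shift too, so it only supports direct binding. Photoaffinity labeling would be better for large proteins if a probe already exists.

Reserve the last two weeks for repeats and writing, and describe anything unresolved as "compound-associated". Two demonstrated binders and appropriately limited claims for the rest make a defensible revision.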